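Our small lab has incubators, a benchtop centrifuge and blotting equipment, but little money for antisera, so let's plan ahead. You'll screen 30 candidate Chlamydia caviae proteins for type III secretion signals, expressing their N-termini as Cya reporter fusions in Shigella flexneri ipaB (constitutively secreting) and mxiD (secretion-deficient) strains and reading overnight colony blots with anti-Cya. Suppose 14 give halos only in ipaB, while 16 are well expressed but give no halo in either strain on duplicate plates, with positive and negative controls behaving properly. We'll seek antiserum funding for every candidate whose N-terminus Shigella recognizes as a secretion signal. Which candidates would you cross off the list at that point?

We can keep the 14 straight away. Their halos depend on a working secretion apparatus, and the controls argue against general leakage. Whether Chlamydia itself secretes them is a later question, since our funding criterion is recognition by Shigella.

For the other 16, good expression rules out missing protein, and the duplicates and positive controls make a failed blot unlikely. A missing chlamydial chaperone could hide a real effector, but that also falls outside our criterion. Cya is generally a tolerant passenger, and it travels successfully in 14 other fusions.

Now we have to consider what a halo requires. The fusion must be exported, survive, spread beyond the colony and bind the membrane in detectable amounts. Each N-terminus can affect solubility, stickiness and stability as well as targeting, and our ipaB strain is pouring out native effectors that compete for the apparatus. A weakly exported fusion, or one that aggregates on leaving the cell, could stay within the colony footprint, where we cannot distinguish it from intracellular protein. It would do so on both plates, and a strong positive control would not reveal the problem. Yet that candidate would meet our criterion.

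We can separate these possibilities cheaply with the centrifuge and antibody we already have. We grow the 16 in liquid culture in both strains, then run pellets and concentrated supernatants on anti-Cya western blots. This removes the need to spread across a membrane and makes modest export visible, with the paired mxiD culture and our nonsecreted control in ipaB reporting leakage.

So we cross off none at that point, because the risk of discarding recognized signals on halos alone is substantial. Any candidate showing ipaB-specific release in liquid joins the 14, and we drop those that remain well expressed but undetectable in the supernatant.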